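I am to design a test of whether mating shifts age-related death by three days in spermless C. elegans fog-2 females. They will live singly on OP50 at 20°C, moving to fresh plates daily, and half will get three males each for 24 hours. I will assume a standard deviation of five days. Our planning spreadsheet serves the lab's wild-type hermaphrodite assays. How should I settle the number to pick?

Offspring overrunning the plates would be anyone's first concern, but daily moves take care of that.

The deaths needed are simple: 16 × (5/3)², or about 45 per group. Turning deaths into starting animals takes a loss rate, though, and mine comes from a different population. Any reference builds in its source's peculiarities and passes them to whatever it is applied to. Fish dated against coral radiocarbon can come out too young, because the coral reads higher than local fish, perhaps owing to where it grew.

My reference is a worm that fertilises itself and is excluded only about 7% of the time. It would tell me to pick 50. If females fare worse, I could finish with about 20 deaths and miss a real difference.

They can fare worse, although not as I'd guess. Wandering virgins drying on the wall account for only about 1%. Vulval rupture can take over half, possibly because of retained oocytes, though that is untested. Mating nearly abolishes rupture, but even 24 hours can lose me half to internal hatching.

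I'll assume 40–45% retention and budget 115 per group, plus cover for failed matings. Since reports from other labs are mixed, I'll define rupture beforehand, log every loss in a pilot, and let it run to the last death before fixing the number.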